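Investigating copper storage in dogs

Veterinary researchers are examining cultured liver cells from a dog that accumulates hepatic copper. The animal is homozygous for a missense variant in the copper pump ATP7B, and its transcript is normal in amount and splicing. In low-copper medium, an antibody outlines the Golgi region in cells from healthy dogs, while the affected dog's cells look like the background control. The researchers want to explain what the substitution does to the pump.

Two explanations fit this picture: the pump is scarce, or it is spread too thinly to see. Its relative ATP7A can vanish from stained images simply by leaving the Golgi, so with normal RNA, consider mislocalisation before destruction. Measure total ATP7B by Western blot, loading equal protein from affected and healthy cells beside an ATP7B-negative control. An undiminished band indicates failure to concentrate in the Golgi, and only a reduced band gives grounds for pursuing degradation. Whether canine ATP7B fades in the same way is uncertain, so check whether copper loading dims it in healthy cells.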